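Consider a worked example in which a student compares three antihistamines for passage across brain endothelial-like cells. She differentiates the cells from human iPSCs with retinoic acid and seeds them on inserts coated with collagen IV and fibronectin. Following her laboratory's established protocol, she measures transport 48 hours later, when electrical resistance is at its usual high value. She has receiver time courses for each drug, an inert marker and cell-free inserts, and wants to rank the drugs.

Permeability measurements distinguish compounds best when the monolayer is at its tightest, and the time this takes depends on the cells. Those derived from mouse embryonic stem cells need about a week of daily feeding, so a 48-hour assay catches them while they leak. This student's cells are human, and many such models peak at about two days, as her resistance reading supports. Her timing is appropriate. She divides each accumulation rate by area and donor concentration to obtain Papp, applies 1/Pe = 1/Papp − 1/Pblank, and ranks the drugs by Pe.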